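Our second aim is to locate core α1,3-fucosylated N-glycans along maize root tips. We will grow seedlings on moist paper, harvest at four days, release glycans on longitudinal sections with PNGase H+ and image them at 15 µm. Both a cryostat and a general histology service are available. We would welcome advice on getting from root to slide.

Plant core fucose resists PNGase F, but the applicants have chosen an enzyme that copes with it. The open decision concerns how a protein-bound target will be held in place through wet processing. Without crosslinking, proteins may be lost, or their glycans may be inaccessible after drying. This is probably why cryosections of soybean nodules can give no glycans at all. I suspect that maize could suffer too, making glycosylated zones appear bare, although reports from different labs are mixed.

The applicants should start with 24 hours in 10% formalin, paraffin embedding and 7 µm sections. After dewaxing and rehydration, they should steam the slides in citraconic buffer near pH 3 for 30 minutes and transfer them directly to a desiccator. The customary water exchange must be omitted, because their enzyme prefers about pH 2.6. Before the main harvest, they should test one such section alongside a cryosection, and require fucosylated glycan signals on the tissue and none in its cracks.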